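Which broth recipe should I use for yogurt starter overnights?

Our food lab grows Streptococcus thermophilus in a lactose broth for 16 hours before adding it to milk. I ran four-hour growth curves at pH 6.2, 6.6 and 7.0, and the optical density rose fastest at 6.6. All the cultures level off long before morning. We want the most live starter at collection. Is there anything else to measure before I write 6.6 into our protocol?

Yes, measure how many cells are alive at 16 hours. Your curves show where young cultures grow fastest, but yours then spend hours sitting in their own lactic acid. Broth that starts too alkaline for the quickest growth may finish with more survivors, because the added base neutralizes part of that acid.

Extend your range well upward, for example to pH 6.6, 7.5, 8.0, 8.5 and 9.0. Autoclave and cool the broth before adding NaOH, so that the sugar is never heated in alkali, and then filter-sterilize it. Inoculate equally and incubate as usual. At collection, read the pH and plate serial dilutions. CFU/ml equals colonies × dilution factor ÷ ml plated. Run this on three different days and choose the highest count, since optical density includes dead cells.

Haemophilus influenzae can give roughly fourfold more live cells overnight from a pH 9.0 start than from a near-neutral one. Neither that pH nor that gain can be assumed for your species, which may stall at the upper settings. Check also that the chosen culture still sets milk normally.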